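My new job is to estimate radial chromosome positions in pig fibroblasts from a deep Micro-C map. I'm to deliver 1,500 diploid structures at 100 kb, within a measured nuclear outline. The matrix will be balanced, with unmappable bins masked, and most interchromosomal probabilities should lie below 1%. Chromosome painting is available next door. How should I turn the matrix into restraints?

I'll have to decide which entries count, and one whole category is much weaker than the rest. Any boundary chosen to suit the strong category would wipe out most of the weak one, true or not. I remember this from antibodies against a kinase's target motif. They also bind imperfect matches, so considering only perfect ones leaves real signal unexplained.

My imperfect matches are the infrequent contacts between chromosomes. If I dismissed them as noise, I suspect I'd deliver misplaced chromosomes and blurred compartments.

With Hi-C alone, at 1,000 structures and 200 kb, these contacts are jointly indispensable. Even 0.008 loses too many, and the cutoff should be about 0.002. That comes from noise-free simulations, so for my assay and scale it's only a starting point. I'll simulate a map from one population, rebuild it three times per cutoff at 0.008, 0.004, 0.002 and 0.001, and choose a value that recovers its radial profiles. Then I'll add the real contacts in descending stages to that value, reserving the painting for validation.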